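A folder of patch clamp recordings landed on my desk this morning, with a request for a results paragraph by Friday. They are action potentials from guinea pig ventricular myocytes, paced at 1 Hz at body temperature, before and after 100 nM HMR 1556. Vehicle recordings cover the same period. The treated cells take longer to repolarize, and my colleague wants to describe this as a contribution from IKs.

My first thought is whether this drug blocks this animal's channel at this concentration. When that link is missing, a longer action potential cannot identify the current. JNJ303 in zebrafish is the case I remember, since it delays repolarization while leaving the IKs channel almost untouched. There I would want to see a longer late phase and a stronger response under IKr block before naming IKs.

These cells are from guinea pig, though. HMR 1556 is well characterized on native guinea pig IKs, and 100 nM gives substantial, selective block. I am not borrowing potency from another species, so I can use the usual analysis.

I will average duration at 90% repolarization over about ten steady beats before and after treatment, calculate each cell's percentage change, and compare it with vehicle. I will account for cells that came from the same animal. If the prolongation exceeds drift, I will write that IKs contributes to repolarization under these recording conditions, and give the effect size with its uncertainty.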